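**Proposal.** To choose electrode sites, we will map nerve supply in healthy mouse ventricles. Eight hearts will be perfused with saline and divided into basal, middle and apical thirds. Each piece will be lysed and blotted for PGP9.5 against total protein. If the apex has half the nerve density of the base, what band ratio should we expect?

**Review.** This prediction rests on a marker being exclusive in the organ sampled. Exclusivity often means only that other cells were never inspected. A mouse GFAP-CreER line used to target glia also reaches rare cells lining skin vessels, which surveys with the expected markers miss.

Here an overlooked source in muscle would flatten your gradient, making all electrode sites look equivalent.

Cardiomyocytes indeed supply an estimated 70–85% of healthy mouse myocardial PGP9.5. With uniform muscle expression, expect a ratio near 0.9 rather than 0.5; otherwise it could go either way. The blot cannot map innervation. Please section each third at matched depths and orientations, co-stain PGP9.5 with troponin T and tyrosine hydroxylase, and map fibre area outside myocytes per myocardial area.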